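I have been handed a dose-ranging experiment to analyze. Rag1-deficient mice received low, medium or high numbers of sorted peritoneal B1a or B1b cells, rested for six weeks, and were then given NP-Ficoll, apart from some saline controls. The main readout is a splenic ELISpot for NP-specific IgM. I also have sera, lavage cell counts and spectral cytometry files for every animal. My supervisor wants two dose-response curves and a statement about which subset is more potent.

A quick pair of curves would assign every spot to the cell type that went into the syringe. After six weeks in an empty host, that could be wrong. B1a grafts can become mixed while B1b grafts stay largely B1b. By arithmetic alone, a 3% impurity that expands ten times as much as its neighbors becomes about a quarter of the population. Overlapping curves could thus hide unequal potency, and dividing by all recovered B cells would not separate the contributions.

I need two recovered counts per mouse, linked to its spleen and serum. First I will identify B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. Then I will split them on CD5, guided by a fluorescence-minus-one control and intact wild-type cells. Each subset's share of live cells, multiplied by the live lavage yield, gives its number. I will plot those numbers by graft and dose before opening the ELISpot results. Drift is thinly documented and other labs' experience varies, so I have to see whether ours drifted. If they did not, the requested curves are fine.

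Next I will assay the sera for NP-specific IgM, using total IgM to verify reconstitution. I will plot specific IgM and spots per spleen against each subset count, calculate Spearman correlations, and inspect trends within graft types and doses. Total B1 number gets a plot too, since larger grafts might simply give larger responses.

If there are enough mice and the two counts are not tightly linked, I will compare b and c in log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1). Failing that, my report stays descriptive.

Finally, activation may lower CD5, so I will see whether the saline controls became mixed as well. Without marked donors, I cannot say whether any CD5-negative cells arose by conversion or outgrowth.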